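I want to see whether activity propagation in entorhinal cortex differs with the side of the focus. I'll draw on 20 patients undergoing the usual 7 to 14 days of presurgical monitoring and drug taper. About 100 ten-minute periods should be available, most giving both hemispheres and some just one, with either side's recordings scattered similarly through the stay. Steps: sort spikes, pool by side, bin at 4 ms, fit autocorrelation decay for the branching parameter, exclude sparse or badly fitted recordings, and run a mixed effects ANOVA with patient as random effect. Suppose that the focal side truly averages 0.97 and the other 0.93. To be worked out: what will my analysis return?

The analysis should return a higher branching parameter on the focal side, about 0.97 against 0.93, and probably a significant effect of side, depending on scatter between patients. These values imply decay times of roughly 130 and 55 ms, readily distinguished in ten-minute recordings.

Could sleep, time of day or drug taper distort the comparison where only one side was recorded? They would have to differ systematically by side. Most periods supply both hemispheres, which then share those conditions, and the rest are spread similarly through the stay, so they mainly add noise. With patient baselines handled by the random effect, the estimated difference should be near 0.04, indicating more persistent activity on the focal side.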